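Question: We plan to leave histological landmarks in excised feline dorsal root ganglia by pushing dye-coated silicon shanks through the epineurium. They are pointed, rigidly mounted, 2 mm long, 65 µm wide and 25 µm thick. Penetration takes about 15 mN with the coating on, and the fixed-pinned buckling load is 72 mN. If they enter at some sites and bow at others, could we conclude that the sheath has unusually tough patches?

Best answer: Most people would ask whether the dye blunts the point, but your 15 mN already includes the coating.

I would look at the word "pinned", which hands the target the job of holding one end of a column still. When that end can move sideways, the column bends in a longer arc and gives way under as little as an eighth of the load.

A ganglion can't be trusted with that job, probably because the point skates over its curve or the tissue rolls after the point catches. With a free tip, your shank carries only about 9 mN, less than ordinary sheath demands. Even a uniform sheath could therefore give mixed results, and your map of tough patches might just record where contact was poor.

Size the shank as fixed-free, with K = 2, before adding any safety margin. Using t = [12F(KL)²/(π²Ew)]^(1/3) and E = 169 GPa gives about 30 µm, twice the pinned minimum. Thicker shanks need more force, so update F, recalculate, and then allow for scatter and fabrication tolerance. If toughness still interests you, compare peak puncture forces between sites using shanks too stiff to buckle.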